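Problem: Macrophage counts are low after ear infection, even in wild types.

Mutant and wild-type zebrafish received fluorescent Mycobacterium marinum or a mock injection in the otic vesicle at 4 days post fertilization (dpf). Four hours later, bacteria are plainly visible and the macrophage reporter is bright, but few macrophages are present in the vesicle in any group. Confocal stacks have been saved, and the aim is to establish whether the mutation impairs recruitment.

Likely cause: The responding cells may be just outside your outline. Interior counts work at 3 dpf, but a day later macrophages enter less readily and build up around the ear. Stopping at the wall then understates the response and can conceal a mutant's defect. Inspect the neighboring tissue before deciding that recruitment failed.

Remedy: Either repeat the injections at 3 dpf and keep the interior count, or rescore as follows.

1. Check that the stacks include ample tissue around the vesicle. If they are tightly cropped, repeat with a larger field.
2. Run a pilot on infected and mock-injected wild types, plotting macrophage density at increasing distances from the wall. The distance at which the curves join defines your counting band, for which there is no validated standard width.
3. Lock that width before comparing genotypes.
4. Tally the vesicle and the band separately in every larva, and add them to obtain the primary measurement.
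5. For each genotype, subtract the mean mock total from the mean infected total. Resident cells and those drawn by the puncture are handled by this subtraction, so do not cut their tissue out of the region.

Verification: Film a few larvae from about one to five hours after injection to see that cells settle within the region. Make sure that modestly shrinking or expanding the band leaves your conclusion intact.

If a defect appears: Compare total macrophage numbers and responses to leukotriene B4. Also amputate tail fins of uninfected larvae of both genotypes at 3 dpf, and count wound macrophages after four hours. A mutant can pass the first two checks and fail this one, so claim specificity only among tested stimuli.

Limits: Some cells still enter at 4 dpf. The pattern rests on qualitative imaging, with its magnitude and cause unknown. Reassess cell positions for other ages, microbes, later times or neutrophils.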